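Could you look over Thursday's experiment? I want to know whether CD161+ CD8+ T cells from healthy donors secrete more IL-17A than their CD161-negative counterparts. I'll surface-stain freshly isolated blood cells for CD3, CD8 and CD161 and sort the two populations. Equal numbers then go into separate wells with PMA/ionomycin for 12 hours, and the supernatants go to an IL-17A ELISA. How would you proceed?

Go ahead as designed. CD161+ cells get undercounted when they are identified by surface staining after PMA/ionomycin, because the protein apparently moves inside. That situation calls for staining with clone DX12 after permeabilization. Your sort assigns identity while the cells are still resting, so later surface loss cannot put them in the wrong group.

1. Surface-stain as usual and sort live cells.
2. Check the purity of both fractions before adding the stimulus.
3. Plate equal numbers, including unstimulated wells.
4. Compare secreted IL-17A between the sorted fractions within each donor.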